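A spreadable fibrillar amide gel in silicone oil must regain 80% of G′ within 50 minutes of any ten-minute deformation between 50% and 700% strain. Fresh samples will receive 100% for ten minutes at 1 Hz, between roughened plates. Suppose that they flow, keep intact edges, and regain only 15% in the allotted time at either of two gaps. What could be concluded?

Model answer: A moderate challenge is being used to judge a material meant for harsher ones. This can exaggerate healing, probably because much of a network survives the onset of flow. A fibrillar gel may recover well from 100% and scarcely at all from 700%, so a pass would leave the upper range unproven.

Here, however, the gel would fail at a strain that the specification explicitly covers. Worse recovery at 700% is quite possible, but no result there could undo that failure. The rough plates, intact edges and agreement between gaps argue against an artefact. Reject the formulation on the 100% test alone, reporting the strain and timings.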